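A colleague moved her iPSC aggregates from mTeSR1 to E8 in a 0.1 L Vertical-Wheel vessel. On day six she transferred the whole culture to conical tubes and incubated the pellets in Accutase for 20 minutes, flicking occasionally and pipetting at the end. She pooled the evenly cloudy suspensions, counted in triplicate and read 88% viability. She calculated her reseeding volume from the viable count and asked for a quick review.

The aggregates were dissociated in tubes, with no impeller running. That matters because stirring in enzyme after a medium change can destroy many cells, probably through shear, while the survivors still show good viability. Such a harvest needs checking against a gently dissociated sample. Her entire culture already received that gentle treatment, so a reference tube would simply repeat it. Her calculation is appropriate. She should divide the number of cells needed by the viable cells per mL, reseed that volume and follow growth as usual.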